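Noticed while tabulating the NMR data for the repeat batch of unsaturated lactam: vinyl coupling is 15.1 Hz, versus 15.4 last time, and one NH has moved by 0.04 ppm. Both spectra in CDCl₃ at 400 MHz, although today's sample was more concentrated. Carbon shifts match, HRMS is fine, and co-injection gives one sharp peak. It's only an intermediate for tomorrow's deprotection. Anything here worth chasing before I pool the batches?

No, go ahead and pool them. Both couplings indicate a trans alkene, and a 0.3 Hz difference is within what digital resolution, line shape and peak picking produce in routine spectra. Amide NH shifts in CDCl₃ depend on concentration, water and temperature, so 0.04 ppm is unremarkable, particularly if it moved downfield in the stronger sample, as extra hydrogen bonding would predict.

Matching carbon shifts, HRMS and a single peak on co-injection are good evidence that the batches are the same compound. Record each set of values as measured, note the concentration difference, and carry on with tomorrow's deprotection.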